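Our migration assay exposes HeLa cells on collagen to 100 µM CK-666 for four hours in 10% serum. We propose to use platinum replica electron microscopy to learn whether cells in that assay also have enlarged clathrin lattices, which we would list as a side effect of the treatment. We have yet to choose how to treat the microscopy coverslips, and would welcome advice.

An inhibitor compared with vehicle always makes me ask what activity survives. A supposedly dead enzyme can still halt yeast growth when overproduced, probably through residual catalysis, and so make catalysis seem unimportant. Likewise, CK-666 leaves abundant branched actin in 2–10% serum, which is why tests of the role of Arp2/3 call for 0.1% serum and a count of surviving networks.

That error, however, requires someone to read treated cells as lacking Arp2/3 activity. You ask only what your existing treatment does to lattices. Branches will survive, but they also survive in the migration assay, and belong to the condition being described. Starved cells would answer a different question.

Add 100 µM drug directly to the medium with 10% serum for four hours, on collagen, and compare lattice areas with matched DMSO controls.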